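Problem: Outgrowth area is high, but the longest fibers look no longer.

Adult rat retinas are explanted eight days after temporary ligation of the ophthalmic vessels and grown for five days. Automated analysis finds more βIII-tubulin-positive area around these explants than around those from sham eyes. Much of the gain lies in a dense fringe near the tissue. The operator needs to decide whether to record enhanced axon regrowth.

Possible cause: Ischemia increases the emigration of Müller cells and astrocytes. Some stain for βIII-tubulin, so the software credits them as axons. Real regrowth may also be present.

Remedy: Base the decision on GFAP-negative axon crossings.

1. Label tubulin, GFAP and nuclei, and capture the entire border of size-matched explants.
2. Have a blinded scorer count fine, continuous, tubulin-positive fibers lacking GFAP where they cross a line 200 µm out. Moving beyond the fringe is insufficient by itself, because glial processes can be long.
3. Settle overlaps with confocal sections. A blanket GFAP mask removes axons growing on glia.
4. Log double-positive cells and the ratio of external GFAP area to explant area separately.
5. Compare eyes within rats, averaging about five to eight attached explants for each.

Verification: No established correction factor exists. Sort your tubulin signal into axonal, glial and uncertain classes. Record enhanced regrowth in culture if the axonal gain holds with and without the uncertain class and the crossing counts agree.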